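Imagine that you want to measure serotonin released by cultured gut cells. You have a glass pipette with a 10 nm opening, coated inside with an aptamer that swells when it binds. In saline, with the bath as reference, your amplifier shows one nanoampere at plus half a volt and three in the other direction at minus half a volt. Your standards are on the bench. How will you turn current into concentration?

Watch the single nanoampere, however tempting the three may look. Swelling spreads out the DNA's charge, which pulls the two currents toward each other. We think it also eases the passage of ions, which pushes both up. Your small current gets two upward pushes, while your large current gets one each way and hardly budges. So sit at plus half a volt and plot the percentage rise for each standard. A shrinking aptamer would give you a fall there. Few aptamers have been examined, so keep sweeping both ways to check yours.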